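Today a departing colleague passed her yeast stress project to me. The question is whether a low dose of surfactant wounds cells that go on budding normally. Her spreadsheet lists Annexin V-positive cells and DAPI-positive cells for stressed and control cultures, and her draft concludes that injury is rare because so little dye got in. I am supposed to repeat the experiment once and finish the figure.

I can't accept that conclusion yet. Yeast seem to mend holes so fast, using calcium, that most wounded cells could stay dark. I need four tubes of intact cells in DAPI medium for 15 minutes: plain, surfactant, 20 mM EGTA, and surfactant with EGTA. If only the last stains strongly, wounding with quick repair is likely, although chelation might itself make cells more fragile.

Her Annexin column probably errs upward, because old division sites expose phosphatidylserine even without stress. A mother that gains a wound was already positive, so subtracting controls would hide her injury.

After gentle wall digestion, I'll therefore follow red Annexin V with Calcofluor white and take whole-cell stacks. The shape of the chitin decides each call. A ring is a bud scar, so its patch is ignored, whereas a filled spot marks a wound, so its patch counts. My figure will show the percentage of all scored cells having a patch outside scars, with lysed and evenly stained cells listed apart. Since the scar signal rests on little evidence, I'll first see whether our control patches really favor rings.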